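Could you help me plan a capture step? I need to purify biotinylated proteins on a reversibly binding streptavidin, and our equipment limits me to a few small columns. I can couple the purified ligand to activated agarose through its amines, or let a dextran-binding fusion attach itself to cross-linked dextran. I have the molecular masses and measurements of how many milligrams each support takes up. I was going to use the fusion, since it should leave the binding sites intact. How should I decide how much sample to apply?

Settle the resin choice first, because intact sites alone do not give high capacity. A fusion can fill its beads at about a third of the molar density reached by amine coupling. Even if each molecule binds half as much again, the column then holds only about half as much target.

1. Confirm your constraint. Small beds favour dense coupling. If preparation time matters more, the fusion has the advantage of being purified and immobilized directly from crude extract.

2. Convert each uptake to nmol per ml of settled resin. Divide mg/ml by the assembled tetramer's mass in kDa and multiply by 1,000. Include all anchors and linkers in that mass, or you will overrate the fusion.

3. Rank the resins by density multiplied by targets per tetramer. This matters most. For bulky proteins, assume two usable sites and efficiencies of 0.5 for amine coupling and 0.75 for anchoring. On those assumptions, the fusion needs more than two thirds of the agarose's density to win.

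4. Obtain capacity in mg/ml as density × 2 × efficiency × target kDa ÷ 1,000. If you will run the dextran half saturated to let detached ligand rebind, halve its saturated capacity.

5. Multiply the better capacity by your bed volume, and apply about 80% of that amount.

6. Test one column with excess target and 30 minutes of contact. Subtract the protein in the flow-through and washes from what you applied, and assay the eluate to establish recovery.

Check the labelling too. Fusion resins may hold singly biotinylated proteins too weakly for purification, even where the amine-coupled ligand works.

The evidence for these starting values is narrow. Sparse coupling or another support could reverse the order, and each new target or brief spin-column procedure needs its own measurement.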